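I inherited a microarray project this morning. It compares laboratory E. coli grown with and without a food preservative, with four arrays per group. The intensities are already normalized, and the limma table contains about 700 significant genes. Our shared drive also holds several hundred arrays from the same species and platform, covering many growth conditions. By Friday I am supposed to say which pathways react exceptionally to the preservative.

Sorting by log2 fold change (LFC) would reward genes that always swing widely and hide constrained ones. That plasticity is biological, so arrays inherit it too. I'll estimate it from our archive as each gene's log-intensity standard deviation, corrected for mean intensity. For significant genes in each direction, I'll fit log10|LFC| against log10(plasticity) by LOESS, then run enrichment on sign(LFC) × (10^residual + 10^(mean fitted value)). Since I'm borrowing an RNA-seq procedure, I must check that the trend exists beforehand and vanishes afterward, and have new hits confirmed independently.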